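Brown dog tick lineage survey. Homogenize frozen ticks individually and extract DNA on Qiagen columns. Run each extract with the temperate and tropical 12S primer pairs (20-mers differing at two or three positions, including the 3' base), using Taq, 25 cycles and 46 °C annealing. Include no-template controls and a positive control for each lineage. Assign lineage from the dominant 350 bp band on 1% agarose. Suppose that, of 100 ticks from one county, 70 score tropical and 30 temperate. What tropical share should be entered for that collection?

The main question is whether each primer pair also copies the other lineage. Annealing at 46 °C is permissive, so a 20-mer with two or three mismatches may well bind the wrong template. Binding is not sufficient, however. Taq extends a mismatched 3' end inefficiently and has no proofreading activity with which to remove it. Some wrong-lineage product can still arise, and it amplifies normally once formed, but it starts several cycles behind.

To spoil a call, that product would have to catch up with the matched reaction on the same extract. This would mainly happen if both reactions ran well into plateau, which 25 cycles makes less likely. A faint second band is plausible, but scoring the dominant band accommodates it. Running each positive control with both pairs shows the margin directly. Since 12S is mitochondrial, each tick should carry essentially one type, so even a hybrid would give a clear maternal call.

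The preparation could also carry over haem from a blood meal, or ethanol and salts from the column. Column washing removes most inhibitors, and any remainder enters both reactions equally. It would tend to weaken or abolish both bands, without reversing their order, and all 100 ticks gave a call. Dog DNA is unlikely to yield a band of the right size with tick primers. Freezing and homogenization leave a 350 bp target intact, and the gel need only compare products in separate lanes.

The collection should be entered as 70% tropical, or 70 of 100 ticks, by mitochondrial 12S lineage. If the ticks were independently sampled, the corresponding 95% interval for the source population is roughly 60 to 78%. No correction for cross-amplification is warranted.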